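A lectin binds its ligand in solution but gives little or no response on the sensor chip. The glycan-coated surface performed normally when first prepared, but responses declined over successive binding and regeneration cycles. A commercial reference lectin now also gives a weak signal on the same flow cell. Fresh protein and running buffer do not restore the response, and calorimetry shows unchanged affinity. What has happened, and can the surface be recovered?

Regeneration has most likely stripped or damaged the glycan, which is permanent, although masking by retained lectin is often reversible. Compare baselines across your cycles.

1. A falling baseline suggests ligand loss. Reload if the capture layer still works, or coat a new flow cell.
2. A rising baseline suggests fouling. Try 200 mM competing sugar, then 1 M NaCl, then a 30 second pulse of 0.05% SDS if the chip tolerates it.
3. A steady baseline suggests chemical damage, such as desialylation by acid, which needs a new surface.

If one round of cleaning does not restore the reference lectin's response, start afresh. Regenerate with competing sugar (or EDTA for calcium-dependent lectins), or use single-cycle kinetics, and inject the reference every ten cycles to catch any decline.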